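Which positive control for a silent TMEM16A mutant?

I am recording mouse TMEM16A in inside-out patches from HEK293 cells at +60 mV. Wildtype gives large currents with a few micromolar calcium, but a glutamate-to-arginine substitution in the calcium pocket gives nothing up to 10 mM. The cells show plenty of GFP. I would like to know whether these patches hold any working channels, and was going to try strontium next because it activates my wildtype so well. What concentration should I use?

Best answer: Use about 10 mM cadmium instead. How well an ion activates wildtype does not tell you how it will perform on a damaged site, and you want the activator that the mutation affects least. Strontium is a hard, oxygen-preferring ion like calcium, so the two fail together. Cadmium is similar in size but chemically softer. Although roughly 1,000-fold weaker than calcium on wildtype, it can open mutants that ignore 10 mM calcium or strontium. You don't need to introduce a cysteine.

Make 10 mM CdCl₂ in 140 mM NaCl and 10 mM HEPES, pH 7.2, with no EGTA or other chelator. Pilot 10 µM to 10 mM on both constructs, expecting very little at 100 µM. From then on, finish each calcium series with the cadmium solution. Check that the current washes out and that untransfected patches lack it.

A response means that your mutant reaches the membrane and can open, but has impaired calcium activation. The current may not be maximal. If neither ion works, the question stays open, especially if the patch has run down.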